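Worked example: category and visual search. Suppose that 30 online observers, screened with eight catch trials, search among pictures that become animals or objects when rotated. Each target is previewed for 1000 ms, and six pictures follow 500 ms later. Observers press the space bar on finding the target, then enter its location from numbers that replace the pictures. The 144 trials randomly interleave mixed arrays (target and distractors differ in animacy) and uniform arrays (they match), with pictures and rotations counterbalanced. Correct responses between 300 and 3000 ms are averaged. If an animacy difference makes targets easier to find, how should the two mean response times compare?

The clock stops at the space bar, before the observer has shown that the target was found. Someone could therefore press early and guess, producing a short time that says little about search. However, the pictures are then replaced by numbers, so there is nothing further to inspect, and a blind guess among six locations succeeds only one time in six. Most premature presses are thus discarded as errors, and the 300 ms cutoff removes the fastest anticipations. Because the array types are randomly interleaved, observers also cannot prepare a hastier strategy for one of them. The few lucky guesses that remain are unlikely to change the comparison. The two-step response is in fact useful, since it keeps the time spent finding and typing a number out of the measurement.

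Now consider the search itself. The preview tells the observer what to look for. If animacy helps, distractors from the other category should attract attention less often, or be rejected more quickly, than distractors from the target's own category. Less time is then spent on the five wrong pictures in a mixed array.

The mean response time should be shorter for mixed arrays than for uniform arrays. With an even split, each observer supplies up to 72 trials per condition. Subtract each observer's mixed mean from their uniform mean and test the 30 differences against zero, expecting a positive average.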